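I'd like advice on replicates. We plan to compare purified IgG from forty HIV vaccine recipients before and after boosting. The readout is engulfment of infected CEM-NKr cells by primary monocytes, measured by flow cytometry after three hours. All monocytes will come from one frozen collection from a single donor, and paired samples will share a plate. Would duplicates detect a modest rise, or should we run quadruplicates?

Most people would worry about variation between monocyte donors, but your single collection removes that from the comparison.

What I would examine is that your signal depends on one cell swallowing a larger one. When a physical limit blocks the event being counted, strong and weak samples both sit at background. Replication then gives you a more precise estimate of that background.

CEM-NKr cells are bigger than monocytes, and, probably for that reason, can yield no measurable antibody-dependent uptake even when well infected. Your before and after samples would look alike, and you could decide that boosting adds nothing when the assay had no way to show a rise. This isn't every lab's experience, so it needs testing with your cells.

Make primary CD4+ T cells your default target, and choose the replicate number after a pilot. Activate them for 48 hours and use them three to four days after infection, when 10–40% p24-positive is sufficient. Run them beside CEM-NKr with a known active antibody, an irrelevant isotype and no antibody, using 30,000 targets and 90,000 monocytes per well. Titrate a few boosted samples too, since IgG signals may be modest. Retain the line only if it gives a clear dose response comparable to that of the primary cells. Then use the scatter between wells, on the target that works, to calculate whether duplicates can resolve the rise you care about.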